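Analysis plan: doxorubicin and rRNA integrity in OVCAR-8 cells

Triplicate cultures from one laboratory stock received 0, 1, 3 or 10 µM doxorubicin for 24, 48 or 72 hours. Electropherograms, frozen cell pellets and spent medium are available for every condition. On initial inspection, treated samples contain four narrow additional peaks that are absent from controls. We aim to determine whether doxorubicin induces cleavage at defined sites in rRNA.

Mechanistic analysis will wait for Mycoplasma PCR on the saved pellets and medium. Doxorubicin typically yields diffuse fragments in uninfected cells, whereas infection can produce narrow peaks. Neither agreement among same-stock triplicates nor intact controls excludes this possibility.

A positive result will trigger a repeat in cells confirmed to be clean, where a shift to diffuse signal will implicate infection. Because peak shape is not diagnostic, we will pursue defined cleavage sites only for peaks present in clean cultures. Smearing that increases with exposure will be scored as a drug response.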